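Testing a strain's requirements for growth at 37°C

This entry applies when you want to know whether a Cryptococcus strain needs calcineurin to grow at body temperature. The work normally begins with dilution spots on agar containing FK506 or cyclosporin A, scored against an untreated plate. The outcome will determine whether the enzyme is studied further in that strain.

1. Withhold judgement if both drugs act weakly. In one tolerant C. gattii strain, deletion impairs growth more than FK506 and, less plainly, cyclosporin A.
2. Delete the catalytic subunit twice independently, also in a sensitive control, to guard against stray mutations.
3. Spot mutants and parents on YPD at 24°C and 37°C to reveal heat-specific defects.
4. Repeat in shaken YPD, because that strain's mutants outgrow sensitive strains' mutants on agar but not in liquid.
5. Report both assays, and retain the target if both mutants are impaired in either.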